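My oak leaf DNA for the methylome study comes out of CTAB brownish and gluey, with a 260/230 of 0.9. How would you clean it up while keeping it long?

I'd do a high-salt CTAB re-extraction. The glue is probably polysaccharide and the brown is oxidised polyphenol, and both lower 260/230.

- Dilute to 500 µl in TE and add an equal volume of 2% CTAB buffer with 2% PVP-40 and 1% fresh mercaptoethanol. Bring NaCl to 1.4 M final and hold at 55 °C for 20 minutes.
- Extract twice with 24:1 chloroform:isoamyl alcohol, inverting gently and avoiding the interface.
- Add 0.7 volumes of room-temperature isopropanol and hook out the DNA promptly, since chilling and hard spinning bring down more polysaccharide.
- Wash twice in 70% ethanol, dry briefly, and dissolve overnight in 10 mM Tris, pH 8.

Try one aliquot first, using wide-bore tips throughout. Aim for a 260/230 above 1.8 and NanoDrop within about 1.5-fold of Qubit, then check the length. If it is still gluey, a gravity-flow Qiagen Genomic-tip is the best next step, though you will lose some DNA.

Persistent brown colour calls for a fresh extraction, because oxidised phenolics can bind irreversibly. Wash the frozen, ground leaf two or three times in cold 0.35 M sorbitol buffer with 1% PVP and 1% mercaptoethanol before lysis, and halve the tissue load. Young leaves are usually cleaner, but keep leaf stage consistent because it can affect methylation.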